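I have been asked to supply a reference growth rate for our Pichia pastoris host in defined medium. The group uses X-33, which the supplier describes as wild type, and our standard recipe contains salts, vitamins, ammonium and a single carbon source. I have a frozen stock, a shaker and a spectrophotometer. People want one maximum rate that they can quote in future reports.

Before trusting that description, I should consider the pedigree. X-33 comes from GS115, which requires histidine, and passing His+ selection proves only that some growth is possible without it. In fact, X-33 has a faulty His4 (C557G) and grows slowly when it must make its own supply. With our recipe, I could end up timing histidine synthesis.

So filter-sterilized L-histidine goes into the preculture as well as the measured culture. I will allow roughly 10–15 mg per gram of expected dry cells, which makes 40 mg/L reasonable for 5 g/L glucose.

I cannot predict how much this matters in our medium, so I will set up replicates with none, that dose and twice that dose. Hourly readings will give me µ as the exponential slope of ln(OD) against time. The dose is sufficient once doubling it brings no gain.

My report will name both strain and supplement. Anyone wanting a wild-type figure needs Y-11430 (CBS7435), which I will run alongside, because histidine leaves X-33's more than 70 other inherited mutations in place.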